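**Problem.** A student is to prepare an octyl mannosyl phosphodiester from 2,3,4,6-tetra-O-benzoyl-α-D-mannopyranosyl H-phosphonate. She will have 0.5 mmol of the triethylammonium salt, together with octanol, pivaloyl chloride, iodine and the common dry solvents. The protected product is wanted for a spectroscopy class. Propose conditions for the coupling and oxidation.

**Solution.** The conventional medium is a nucleophile, and would surround the intermediate in enormous excess. Such an excess can make a minor pathway important if the substrate is susceptible. Thus pyridine can convert activated anomeric H-phosphonates of silyl-protected deoxypentoses into N-glycosyl pyridinium salts. Those sugars call for 2,6-lutidine in both stages, with a day's coupling and yields near 40%.

Easy displacement, however, requires a ring that can support developing positive charge at the anomeric carbon. This mannose carries four electron-withdrawing benzoyl esters, which strongly disfavour that charge. It belongs to the less reactive, acyl-protected sugars for which pyridine is the established solvent.

She should therefore dry the salt, couple it with octanol and pivaloyl chloride in pyridine for the customary minutes, and oxidise with iodine in aqueous pyridine.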